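A crab physiologist who finds less hormone in a storage organ after the molt would naturally assume that the animal had released it. But one molting hormone is concentrated in small regions that easily tear away, and the organ is most fragile around molting. Tissue left behind during dissection can pass for secretion.

Brain imagers face a statistical counterpart. They delete spoiled frames from a scan, then check whether head motion in the remaining frames explains their results. That check can look reassuring while the results still depend on how many frames each person lost. Both fields risk judging the whole from a portion whose completeness varies.

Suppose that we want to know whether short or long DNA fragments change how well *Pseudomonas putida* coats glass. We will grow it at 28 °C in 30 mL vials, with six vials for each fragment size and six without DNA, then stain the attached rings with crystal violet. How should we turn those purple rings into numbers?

Any method that moves the dye into a liquid adds a recovery step, and the treatment may change how well that step works. Unequal recovery then becomes part of the apparent result.

The usual choice, one soak in ethanol, corresponds to the dissection, and dye remaining on the glass to the missing tissue. Close replicates, like the motion check, describe only what was collected. Short DNA makes some biofilms of a related species retain more dye, so ethanol alone could make it seem ineffective here too. Fortunately, the missing portion is still in the vial, where it can be measured.

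Because ethanol's leftovers vary with treatment, plan on two extractions. Shake each vial gently with 5 mL of ethanol for an hour, covering the whole ring, and read at 570 nm. Drain it, repeat with 5 mL of 10% acetic acid, and read against an acid blank. Do this even for vials that look clean, and compare the groups in both fractions.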